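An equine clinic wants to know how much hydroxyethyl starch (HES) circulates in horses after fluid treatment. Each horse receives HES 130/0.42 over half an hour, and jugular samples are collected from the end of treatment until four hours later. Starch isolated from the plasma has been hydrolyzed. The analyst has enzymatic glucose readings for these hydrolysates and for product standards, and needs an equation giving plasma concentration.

Hydrolysis releases T glucose units, of which a fraction DS is substituted. Enzymes detect only U = T(1 − DS). Calibration assumes the product's fraction, DS₀, returning U/(1 − DS₀). Hence:

total/enzymatic = (1 − DS₀)/(1 − DS).

Cleavage and clearance operate during infusion, so most of DS's rise precedes sampling. Moving from 0.42 to 0.52 would already give 1.21.

Therefore, measure T with o-toluidine against product standards and report that concentration from the first sample onward. Expect roughly 15–30% more through four hours. This expectation comes from pigs, so check it in horses by running both assays.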